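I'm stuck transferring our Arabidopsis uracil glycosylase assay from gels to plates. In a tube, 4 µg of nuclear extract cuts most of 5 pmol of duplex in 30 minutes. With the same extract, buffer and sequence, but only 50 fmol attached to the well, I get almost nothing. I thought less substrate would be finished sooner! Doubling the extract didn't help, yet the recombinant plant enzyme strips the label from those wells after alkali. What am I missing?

Most likely, DNA-binding proteins in the extract are covering your substrate. You've raised the protein-to-DNA ratio a hundredfold, so proteins that 5 pmol easily soaked up can now block every duplex. More extract adds more blockers, while the recombinant enzyme brings none. Also, below Km, less substrate doesn't finish sooner, because the fraction cut per minute levels off.

Add competitor DNA to the extract ten minutes before it goes into the well, and to your standards too. Start with herring sperm DNA at 1 µg/ml final, or use about 5 pmol of unlabelled, lesion-free duplex or 10 to 300 ng of poly(dI-dC). Plant extract may need a different amount, so titrate to the lowest that gives maximal cutting without affecting the standards. Then try 0.25, 1 and 4 µg extract to check that activity is proportional to protein. Dilution alone may leave too little activity to measure.

The other candidates are poor access near the surface, which excess recombinant enzyme could conceal, and repair of the abasic site before alkali treatment. A longer spacer helps the first, while omitting magnesium and adding 5 mM EDTA prevents the second.

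To distinguish them, run 50 fmol in a tube at the well's volume, with and without competitor, pooling replicates if the bands are faint. Failure rescued by competitor indicates masking, whereas good cutting without it implicates the surface. On the plate, incubate with extract, then add excess recombinant enzyme before alkali. Less cutting than in wells never exposed to extract suggests that the substrate is covered.

If the surface remains the obstacle, react biotinylated substrate in solution under your working conditions, then capture 50 fmol on streptavidin for alkali treatment and detection.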